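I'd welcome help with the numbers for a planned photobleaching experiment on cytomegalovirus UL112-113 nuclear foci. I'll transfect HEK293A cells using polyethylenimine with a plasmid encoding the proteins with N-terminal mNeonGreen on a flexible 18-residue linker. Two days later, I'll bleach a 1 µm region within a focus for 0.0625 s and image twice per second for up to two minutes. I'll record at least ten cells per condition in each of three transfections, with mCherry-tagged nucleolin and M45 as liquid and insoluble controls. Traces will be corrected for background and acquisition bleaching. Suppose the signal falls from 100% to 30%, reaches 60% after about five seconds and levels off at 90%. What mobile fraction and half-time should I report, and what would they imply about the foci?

Let's follow the fluorescence from the plasmid to the trace. We first make tagged UL112-113 proteins, which partition between nucleoplasm and foci. Could the tag be holding those foci together? It would need appreciable self-association, but mNeonGreen is monomeric, and the flexible 18-residue linker limits steric interference. We have little reason to think it dominates their behaviour.

Next we bleach. The 0.0625 s pulse is eighty times shorter than the apparent half-time, so little of the recovering population exchanges during it. Dark molecules then leave or stay bound, while bright ones arrive from the remaining focus or nucleoplasm. We get ten frames before half recovery and up to 24 half-times overall, enough to establish the plateau, with imaging losses corrected.

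What gets left behind? The missing signal could be stably bound protein or fluorescence permanently removed from the nuclear pool. We would have to bleach a tenth of that pool to explain the whole gap. Whole-nucleus normalisation accounts for this, and could only raise an already high mobile fraction.

So we report a mobile fraction of (90 − 30)/(100 − 30), or about 86%, leaving about 14% apparently immobile over this period. Halfway from 30% to 90% is 60%, giving a half-time of about five seconds. Most of the protein therefore exchanges within seconds, consistent with liquid-like foci, and we expect recovery resembling nucleolin rather than M45. Rapid reversible binding can also give such recovery, so seeing foci fuse and round up would strengthen the case for a liquid.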